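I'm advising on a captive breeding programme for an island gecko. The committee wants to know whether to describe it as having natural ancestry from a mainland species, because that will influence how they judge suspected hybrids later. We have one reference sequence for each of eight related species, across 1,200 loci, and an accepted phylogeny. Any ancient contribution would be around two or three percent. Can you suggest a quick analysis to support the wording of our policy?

Hold the wording until you know whether the answer survives changes of model. On data like yours, bpp can firmly support a small contribution in a quick triplet and reject it with more species.

Get the eight-species runs going first, with the tree fixed and loci randomly halved. Identify large gene-flow events among the other lineages, ancestors and sisters included, fitting both directions with `thetamodel = linked-msci`. Add several triplets, plus sets of about five covering those lineages. Crucially, fit the larger sets both with and without the large events.

For each direction's introgression probability φ, use a uniform prior and obtain B ≈ ε/Posterior(φ<ε), at ε=0.01 and again at 0.001. Support means B>100, and rejection means B≤0.01. Compare estimates, intervals and B across everything.

Write mainland ancestry into policy only if support endures, including with all eight species. If runs disagree, tell the committee it is unresolved and should not determine any animal's fate. Evidence on this problem is sparse, and the full run isn't necessarily right. Phased sequences from more island geckos might help, but that is untested.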